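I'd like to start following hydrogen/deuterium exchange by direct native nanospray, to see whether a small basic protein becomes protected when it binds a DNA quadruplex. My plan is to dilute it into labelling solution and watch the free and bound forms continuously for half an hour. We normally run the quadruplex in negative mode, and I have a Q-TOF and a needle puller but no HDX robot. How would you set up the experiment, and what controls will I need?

Manual mixing will work, with a dead time of a minute or two. First check that you can see the free protein in deuterated buffer, because D₂O can nearly erase a basic protein's negative-mode signal, probably through sodium adduction. Losing that peak could mimic complete binding. Pull tips of about 1 µm and include ammonium acetate, as both reduce the loss. If the signal stays poor, run everything in positive mode.

1. Fold the quadruplex in 100 mM ammonium acetate, or trimethylammonium acetate with up to 1 mM KCl if it needs potassium. Equilibrate the complex at 50 to 100 µM.
2. Dilute tenfold into matching D₂O buffer, start a timer and load 5 to 10 µL.
3. Acquire at about 0.8 to 1.1 kV with gentle source settings and constant temperature. Plot centroid mass against time, in triplicate, excluding sodium adducts, which inflate apparent uptake.
4. Run protein alone and DNA alone, since both take up deuterium. Binding can also protect the DNA, so check any subtraction by dissociating the complex and measuring the released DNA or protein.
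5. Include undeuterated and fully exchanged samples, the latter also at 90% D₂O to measure back-exchange, plus a nonbinding oligo to test specificity.
6. Compare matched H₂O and D₂O samples in both polarities. More adducts and a much larger signal loss in negative mode indicate solvent suppression.

Use protein alone as your unprotected reference, because rapid binding and release gives the free and bound peaks similar uptake. If exchange finishes too quickly, lower the temperature or pH. If the spray won't last, load fresh tips from one capped reaction.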